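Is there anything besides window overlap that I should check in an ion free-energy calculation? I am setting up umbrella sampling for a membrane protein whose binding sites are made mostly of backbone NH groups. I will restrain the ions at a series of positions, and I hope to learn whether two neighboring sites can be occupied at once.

Yes, check the side-chain torsions of the residues supplying those NH groups. Ion histograms can overlap beautifully while the windows contain an arbitrary mix of rotamers. In CLC-ec1, switching the restrained χ1 of the backbone ligand F357 from about −160° to −70° removes a two-ion minimum. That is established for CHARMM36 with E148 protonated and out of the pore, so test your own case.

Plot the torsions window by window. Then launch unrestrained-torsion runs from each rotamer at the two-ion state, your reference state, and the entry and exit regions. Duplicate one start with new velocities.

If rotamer populations and mean ion forces match, you can leave the torsion free in those windows. If forces differ more across rotamers than across duplicates, sampling is incomplete. Neither outcome tells you whether the pair is stable.

For a torsion that fails, make a restrained ion map for each rotamer and a torsional profile at each occupancy. Then try a combined ion and torsion bias, converge it from both starts, and decide on stability after integrating the torsion out.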